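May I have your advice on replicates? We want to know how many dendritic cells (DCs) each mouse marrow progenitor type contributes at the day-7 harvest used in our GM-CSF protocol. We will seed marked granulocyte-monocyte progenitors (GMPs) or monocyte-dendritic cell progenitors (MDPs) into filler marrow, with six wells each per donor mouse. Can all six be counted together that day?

Yes, although scoring different populations on one date often misleads. Slower ones get mistaken for incapable ones when an early count stands in for eventual output. That would happen if you wanted maximum yields: MDP-derived DCs peak by about day 7, while the mainly CD32b-positive DCs from GMPs peak after the second week and require a three-week culture.

You are making no claim about eventual output. Day 7 defines your question, so a small GMP contribution would be a correct answer. Harvest all six wells together, count live, donor-marked, CD11c-positive, MHC II-high cells, average the wells within each mouse, and report the day-7 contributions.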